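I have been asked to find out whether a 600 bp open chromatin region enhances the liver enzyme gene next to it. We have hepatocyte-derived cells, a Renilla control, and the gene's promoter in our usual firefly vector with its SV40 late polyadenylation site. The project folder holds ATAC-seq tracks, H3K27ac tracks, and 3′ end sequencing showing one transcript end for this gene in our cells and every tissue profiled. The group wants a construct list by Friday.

Could this vector miss something the enhancer does? That can happen when a gene has alternative 3′UTRs and a weak proximal polyadenylation site. An enhancer may then yield more mature mRNA by improving cleavage there, and SV40, which already processes nearly every transcript, conceals the gain. For such a gene I would build a second pair of reporters ending in the proximal site.

But this gene has one 3′ end everywhere, including in our cells. It has no alternative proximal site and no isoform balance to shift, so the ordinary assay fits.

I need two constructs, the native promoter alone and the native promoter with the candidate region, both keeping SV40. I will transfect equimolar amounts with the Renilla control, divide firefly by Renilla in each well, and report the ratio with enhancer to without, with an interval across independent transfections. A known active enhancer will be my positive control. A reproducible rise supports enhancer activity, and a flat result means no detected transcriptional enhancement in these cells.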